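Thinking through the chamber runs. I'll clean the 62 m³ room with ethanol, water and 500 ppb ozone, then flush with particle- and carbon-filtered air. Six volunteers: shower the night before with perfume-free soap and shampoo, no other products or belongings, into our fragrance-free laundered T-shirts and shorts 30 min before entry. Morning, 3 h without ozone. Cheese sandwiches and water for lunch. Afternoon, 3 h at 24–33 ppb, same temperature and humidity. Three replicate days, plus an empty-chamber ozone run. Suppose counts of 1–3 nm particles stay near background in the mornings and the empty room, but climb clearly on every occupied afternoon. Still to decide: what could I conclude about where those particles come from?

Ozone attacks double bonds in squalene and fatty acids on skin, hair and worn clothing, yielding products that can cluster into new particles. Fragrance terpenes such as limonene also form particles with ozone, so could carry-in explain the rise? It would need a source on all three days, yet products and belongings are excluded, the clothes are ours, and lunch has no citrus. Volatile traces also have the whole morning to clear. That leaves no credible fragrance supply.

Since neither people alone nor ozone alone raises the counts, I can conclude that the particles come from ozone reacting with the occupants' own emissions, most likely skin lipids, including those transferred to their clothes.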